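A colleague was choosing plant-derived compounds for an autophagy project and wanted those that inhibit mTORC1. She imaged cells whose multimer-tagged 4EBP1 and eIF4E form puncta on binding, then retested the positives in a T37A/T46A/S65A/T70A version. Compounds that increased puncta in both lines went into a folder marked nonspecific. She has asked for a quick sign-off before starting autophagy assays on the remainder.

The rejected folder needs reopening, because it may hold her best inhibitors. In this type of reporter, the four-alanine protein continues to gain puncta as mTORC1 activity falls. It is not locked on, and an increase in both lines is compatible with the very activity she wants. The presumed cause is phosphorylation at further, unidentified positions.

The evidence is limited to a single cytosolic design in 293T and U2OS cells, and laboratories do not all agree. She should check whether Torin1 moves her own mutant as she repeats the selection.

First, she needs a true constitutive control, made by turning all 4EBP1 serines and threonines into alanines. An alanine-substituted RAIP docking motif is a less studied option. A companion construct that spares only the four major sites should behave like wild type, confirming that the mutation load does not cause clumping.

Second, she should look for nonspecific compounds with Y54A/L59A. Since that mutant is defective in eIF4E binding, puncta there point to aggregation, which a saturated control could mask.

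Third, she should expose all lines, old and new, to vehicle or 50 nM Torin1 for around 12 hours, refining the conditions on wild type. She should vary expression with an inducible promoter and compare cells of similar fluorescence. Three replicates of about 50 cells will do, with a positive cell defined as having more than ten puncta, adjusted for background. Inhibited wild type should be roughly 70–90% positive. The constitutive control is acceptable only if it is already high and Torin1 adds nothing.

Finally, she should retest all her original positives and blot for endogenous phospho-S6K and phospho-4EBP1, as imaging cannot separate kinase inhibition from phosphatase effects. Lingering puncta after washout are no reason for exclusion, because the reporter reverses slowly. Compounds that reduce both phosphorylation signals without clustering Y54A/L59A can enter the autophagy work.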